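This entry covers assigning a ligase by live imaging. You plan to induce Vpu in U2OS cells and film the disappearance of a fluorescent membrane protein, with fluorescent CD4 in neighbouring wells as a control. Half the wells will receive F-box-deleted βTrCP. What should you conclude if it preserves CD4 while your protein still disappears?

1. Leave βTrCP on the list, since this construct can protect CD4 yet miss another βTrCP-dependent Vpu effect. If its side effects are to blame, sharper imaging won't help.
2. Film again with MLN4924 (1 μM, 24 hours) and, separately, dominant-negative Cullin1, as both expose missed dependence. Include uninduced, vehicle and empty-vector wells.
3. If either protects your protein, knock out both βTrCP paralogs and restore each singly, because Vpu can favour βTrCP2.
4. Assign βTrCP if the disappearance largely stops in the knockout and resumes with add-back.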